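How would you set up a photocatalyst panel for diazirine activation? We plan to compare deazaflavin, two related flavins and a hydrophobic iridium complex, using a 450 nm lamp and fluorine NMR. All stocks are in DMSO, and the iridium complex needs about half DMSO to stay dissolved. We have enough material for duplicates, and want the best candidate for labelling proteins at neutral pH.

Your panel mixes different chemical families, and one member has a requirement that could easily become everybody's default. When that happens, the others are measured away from their best, and the order you get may not survive real use. Bacterial lipid analysts face this when an acid treatment that releases lipid A from several strains leaves another mostly uncleaved. Its low yield reflects an unsuitable recipe.

For you, that recipe would be 50% DMSO throughout, and it could cost you a useful organic catalyst. Deazaflavin under illumination oxidises DMSO to dimethyl sulfone, accelerating its own decomposition, so its conversion would read too low. Your other flavins might suffer similarly, but each needs its own test.

Run the three organic catalysts in phosphate-buffered saline, pH 7.4. To 980 µL, add 10 µL of 10 mM diazirine and 10 µL of 1 mM catalyst, so that the only DMSO is the 2% carried over. Seal, sparge with argon for 10 minutes, and irradiate for 1, 2, 5 and 15 minutes. Then run the whole panel, including iridium, in 1:1 DMSO/water to see which flavins lose activity. For a ranking in a single relevant solvent, add a water-soluble iridium analogue to the buffer series.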